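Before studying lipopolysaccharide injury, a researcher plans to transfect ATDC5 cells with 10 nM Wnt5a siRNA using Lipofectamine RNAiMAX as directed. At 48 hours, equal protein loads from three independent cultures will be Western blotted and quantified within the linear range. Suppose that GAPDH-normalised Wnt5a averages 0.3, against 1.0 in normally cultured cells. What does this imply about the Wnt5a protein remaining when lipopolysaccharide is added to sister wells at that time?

The comparison is with normally cultured cells, so the transfected wells differ in receiving lipid and an RNA duplex as well as in the targeting sequence. Either could in principle alter Wnt5a. To explain this result alone, though, they would have to lower it by 70% relative to GAPDH. RNAiMAX used as directed with 10 nM siRNA is a mild treatment, and a nonspecific effect of that size is unlikely in healthy cultures. More importantly, your question concerns how much protein remains. Whatever caused the fall, the blot measures that directly, and the sister wells have had the same treatment.

The normalisation could mislead if transfection changed GAPDH, but GAPDH would have to rise more than threefold per unit of total protein to create the whole difference. That is implausible and would be obvious with equal loads quantified in the linear range. Timing is also favourable, since you are measuring protein at the very point when lipopolysaccharide is added, with no need to infer it from mRNA or assume a turnover rate.

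You can take it that the sister wells contain about 30% of the normal level of cell-associated Wnt5a when lipopolysaccharide goes in, a reduction of roughly 70%. This is a population average for a substantial but partial knockdown, and the lysate does not measure Wnt5a already secreted into the medium. A non-targeting siRNA belongs in the subsequent injury experiment, where you will want to attribute changes in the response to Wnt5a loss, but its absence does not undermine this estimate of the protein remaining.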